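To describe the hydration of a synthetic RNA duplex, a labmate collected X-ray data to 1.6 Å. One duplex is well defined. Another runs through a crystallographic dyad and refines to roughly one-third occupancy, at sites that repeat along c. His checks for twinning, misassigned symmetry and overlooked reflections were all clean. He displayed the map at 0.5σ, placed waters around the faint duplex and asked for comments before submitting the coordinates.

Some of those waters may be atoms of the symmetry-related duplex, whose density is superimposed at any contour. He should rebuild with c temporarily tripled, after confirming that the operators still fit. That cell takes three identical copies of the strong duplex, regenerated every round, and one faint duplex clear of its mates, all fully occupied. The data become (h, k, 3l), with free-R flags extended over the unmeasured reflections too. Those flags let REFMAC5 insert calculated terms and untangle the density. Because this favours the model, waters need convincing hydrogen bonds. For submission, he should collapse and refine in the measured cell, with the faint duplex and its waters at 0.33.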